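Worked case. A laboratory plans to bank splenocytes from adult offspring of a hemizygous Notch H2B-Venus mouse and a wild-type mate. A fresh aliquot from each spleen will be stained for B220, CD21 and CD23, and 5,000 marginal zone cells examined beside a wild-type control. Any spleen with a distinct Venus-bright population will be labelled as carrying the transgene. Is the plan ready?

The plan relies on a stored label in cells of mixed states, and a label that fades in some states can produce false negatives. Indeed, about half of marginal zone cells are dim despite high Hes1, and these seem primed to differentiate. Differentiating B cells are also more often dim than their division-matched neighbours, for reasons still unsettled. A count of signalled cells would therefore risk coming out low.

Here, however, the verdict concerns the animal. A carrier's remaining marginal zone cells include its brightest B cells, whereas a non-carrier has no Venus at all. Dimness in half the cells cannot confuse the two. The plan can run as written: set the gate on the wild-type control, look for the bright population, and label the vials.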